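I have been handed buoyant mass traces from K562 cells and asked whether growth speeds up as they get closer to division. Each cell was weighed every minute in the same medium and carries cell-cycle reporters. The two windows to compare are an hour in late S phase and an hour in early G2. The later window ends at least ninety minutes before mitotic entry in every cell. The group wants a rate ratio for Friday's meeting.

My first question is whether anything besides growth would steepen the later window. That can happen just after mitotic entry, when animal cells swell and the solutes accompanying the water may be weighed along with new macromolecules. For a window there, I would want to repeat the weighing with swelling inhibited and check that the inhibitor spared translation.

These windows, however, both close at least an hour and a half before entry. Mitotic swelling has not started, so it cannot contribute to either slope. An inhibitor arm would answer no question that this comparison raises, and I can use the traces as they are.

I will fit a straight line to mass against time in each window and divide each slope by that window's mean mass, so that a cell does not look faster merely because it is bigger. Then I will divide each cell's G2 rate by its S-phase rate. On Friday I will show the individual ratios, their mean and a confidence interval, described as the change in net mass accumulation.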